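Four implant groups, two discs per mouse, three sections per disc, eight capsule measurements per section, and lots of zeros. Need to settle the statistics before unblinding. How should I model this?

Average to one thickness per disc, keeping the zeros, and fit a mixed model with implant group and site as fixed effects and mouse as a random intercept. The 24 readings improve each disc's precision, but aren't independent replicates, and averaging will remove many zeros.

Write these decisions down before unblinding:

- Zero means no capsule on an assessable surface. Torn or missing tissue is missing data.
- Choose the scale from the blinded data. Square root is reasonable for skewed means and tolerates zeros, whereas adding a constant before taking logs is arbitrary.
- If many whole discs remain zero, say over a fifth, use a Tweedie mixed model with a log link, available in glmmTMB.
- Name the primary contrasts, usually each group against control with Dunnett adjustment, and report effects with 95% intervals. Use Kenward-Roger degrees of freedom for the linear model.
- Make coverage, the fraction of nonzero readings per disc, a secondary outcome in a beta-binomial mixed model.

If both discs in each mouse got the same treatment, simply analyse mouse means. If models won't converge, use a permutation test that follows your original randomization.

Run the whole script on dummy group labels now, then date and freeze it.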